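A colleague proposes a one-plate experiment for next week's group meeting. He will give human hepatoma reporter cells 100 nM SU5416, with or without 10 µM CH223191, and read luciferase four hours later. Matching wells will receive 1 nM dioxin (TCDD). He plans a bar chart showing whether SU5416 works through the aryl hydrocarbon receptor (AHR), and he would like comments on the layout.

Two equally tall SU5416 bars could put a false "AHR-independent" on his slide. This true agonist can escape CH223191 at his dose and time, even when the TCDD control behaves perfectly. Labs do not all see that, so he should check his own line before interpreting it.

I would expand both agonists into dilution series, with and without antagonist, running from below half-maximal response to plateau and retaining his chosen doses. He also needs antagonist-alone and viability wells. Unblocked 1 nM TCDD calls for troubleshooting, whereas nontoxic blockade of his SU5416 dose lets him proceed.

If SU5416 escapes, matching fold shifts would suggest competition, and he should drop to a blockable dose. A much smaller SU5416 shift would suggest ligand selectivity. Neither is yet the established explanation.

My main request is a genetic fallback: AHR-deficient reporter cells, with and without restored AHR, given 3 µM SU5416 or vehicle for 18 hours. A response only after restoration shows dependence. I would approve the plan with these additions.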